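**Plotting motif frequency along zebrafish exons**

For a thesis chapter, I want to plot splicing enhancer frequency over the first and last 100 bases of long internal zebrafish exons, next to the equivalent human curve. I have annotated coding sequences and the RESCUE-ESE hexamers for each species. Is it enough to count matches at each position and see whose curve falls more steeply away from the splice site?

**Best answer**

Such a curve comes from matching exons against predictions, so its shape reflects the list as well as the exons. Most zebrafish hexamers are C-rich and A-poor, and the list favours amino acids avoided near zebrafish boundaries, although those boundaries closely resemble mammalian ones. Your fish curve might therefore be flattened or reversed.

Before plotting, count A and C in the shared and fish-specific hexamers. Then obtain trends without motifs. Trim exons to whole codons, halve them, and at each end calculate Spearman's correlation of each amino acid's proportional usage with distance over codons 2 to 34. Split leucine, arginine and serine into twofold and fourfold blocks.

Score each group's codon count across all hexamer frames as (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies. Rank-correlate scores with trends. A clearly negative value means agreement.

Given the zebrafish mismatch, plot matches per window with both the native lists and a common set, trying the human list first. If the species difference changes, show both plots and call it unresolved.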